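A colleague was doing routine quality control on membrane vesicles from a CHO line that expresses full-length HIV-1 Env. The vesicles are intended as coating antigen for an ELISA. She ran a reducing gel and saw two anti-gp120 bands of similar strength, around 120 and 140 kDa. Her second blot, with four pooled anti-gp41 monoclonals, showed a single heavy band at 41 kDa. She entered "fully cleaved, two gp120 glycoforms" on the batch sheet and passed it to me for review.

Signing this sheet could certify as fully cleaved an antigen in which about half the Env is uncleaved. The entry assumes that antibodies which see free gp41 must also see gp160. Even a pool can fail to do so, and a position near 140 kDa is compatible with precursor. I would amend it to "gp120 and putative uncleaved gp160" and request the following work.

The priority is a blot with an antibody against the membrane-proximal external region of gp41. She should check her construct for the 2F5 epitope and, if it is there, use 2F5 at 2 µg/ml. Vesicles from parental CHO cells provide the negative control, and known gp160, loaded to match the upper band, provides the positive. A specific upper band with no lower band points to precursor even if it is barely visible. If the positive control stays blank, an empty sample lane tells her nothing.

Next, she should treat denatured, reduced vesicles with PNGase F until digestion is complete and blot with anti-gp120. Products around 60 and 90 kDa would indicate gp120 plus precursor, while collapse to about 60 kDa would favor her original reading. Endo H cannot stand in, as it can leave both around 90 kDa.

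She should then run GNA and AAL lectin blots at roughly 2 µg/ml. A GNA preference for the upper band would fit immature precursor glycans. AAL often leans toward the lower band, though it can bind both. Differing sugars would not show that the bands share a polypeptide.

Only then should she estimate cleavage, dividing the lower band by the sum of both on an unsaturated, background-corrected anti-gp120 image. Shedding, transfer and antibody binding make this a rough figure, and gp41 signals cannot supply it.

My concern rests on limited evidence from 293T-derived virions, so these checks must decide whether it applies to CHO vesicles.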